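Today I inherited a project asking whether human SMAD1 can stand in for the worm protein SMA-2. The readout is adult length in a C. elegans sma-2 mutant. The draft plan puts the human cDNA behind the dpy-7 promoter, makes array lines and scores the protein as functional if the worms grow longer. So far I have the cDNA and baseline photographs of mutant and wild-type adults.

A length rescue reflects the promoter as well as the protein. Even a worm Smad can give no gain under dpy-7 or rol-6, although both collagen promoters function in hypodermis. With the draft plan, I could blame the human protein for the driver's failure.

I will therefore switch to elt-3. Worm sma-2 under its own promoter will show what rescue is attainable, and worm sma-2 under elt-3 will be the matched control, probably with a partial effect. The preference for elt-3 is provisional, and dpy-7 has worked for some labs, so I will try both with the worm gene before committing.

Should the human construct do nothing alone, I will express it in the pharynx using myo-2 and marg-1, then see whether co-injecting the hypodermal plasmid adds length. A contribution can appear in combination that is invisible singly.

I need several lines each, with carriers chosen as fluorescent larvae. Once all the synchronized animals are laying, I will score percentage gain as 100 × (carrier mean / non-carrier sibling mean − 1).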